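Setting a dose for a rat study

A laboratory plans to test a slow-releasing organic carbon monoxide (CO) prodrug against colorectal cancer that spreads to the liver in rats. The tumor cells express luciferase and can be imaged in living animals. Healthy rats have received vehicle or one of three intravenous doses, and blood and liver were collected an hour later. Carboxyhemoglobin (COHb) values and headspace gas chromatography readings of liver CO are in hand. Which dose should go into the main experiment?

Choose the dose from its effect on the tumors and from how well the rats tolerate it. Requiring a rise in liver CO can discard a working dose or drive dosing needlessly high. The assay measures total CO, including a large endogenous pool that is probably bound to hemoproteins. A slow donor adds a small, transient amount, which can be lost in the variation between animals. COHb is also a poor predictor of efficacy.

1. Use the healthy rats to check tolerability and COHb.
2. Write down the decision rule. Advance the lowest tolerated dose that slows tumor growth by a worthwhile amount, with a 95% confidence interval that excludes no effect.
3. Run a two- to four-week pilot in tumor-bearing rats, starting with about six per group. Match every dose with its CO-depleted product, which accounts for effects of the rest of the molecule.
4. Compare schedules in concurrent groups at equal weekly totals.
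5. Image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by rat. Code prodrug as 1 and depleted product as 0. The coefficient d is the difference in growth rate, so its whole interval must lie below zero.
6. Confirm the result by histology and a downstream marker such as nuclear SP1. Such markers offer support but are not validated for choosing doses.

Report liver CO descriptively. Before interpreting an unchanged value, estimate the animals needed per group as 16×(SD/difference)². An addition half as large as the standard deviation requires about 64.

The evidence behind this advice is narrow and comes from mice. Tissue CO can rise in some models, and faster donors or other sampling times may behave differently. Let it guide dosing only after showing that it tracks response in your rats.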